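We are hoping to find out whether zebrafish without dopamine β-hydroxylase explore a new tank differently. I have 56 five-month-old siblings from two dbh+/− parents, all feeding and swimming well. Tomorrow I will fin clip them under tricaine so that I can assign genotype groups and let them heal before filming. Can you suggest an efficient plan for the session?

A quick session at the usual 0.16 mg/ml could leave you concluding that null adults are barely viable, when the anesthetic had killed them. They often die at that strength but survive half of it.

Since you cannot recognize them yet, give all 56 fish 0.08 mg/ml from the start (8 ml of buffered 4 mg/ml stock plus 392 ml of system water). Work individually, wait until each is unresponsive but breathing steadily, then clip and move it to fresh water. Do not add stock to save time. The evidence is informal, so check overnight survival and genotype any losses.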